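The difference between treated and untreated samples contains everything a drug does, including its effects on pathways next to the intended one.

Microscopists meet this when counting reversed replication forks, structures formed when DNA copying stalls and backs up. Mirin inhibits an enzyme that destroys them, so any increase is attributed to forks saved. However, mirin may also steer forks away from another pathway and towards reversal, making destruction seem greater than it is.

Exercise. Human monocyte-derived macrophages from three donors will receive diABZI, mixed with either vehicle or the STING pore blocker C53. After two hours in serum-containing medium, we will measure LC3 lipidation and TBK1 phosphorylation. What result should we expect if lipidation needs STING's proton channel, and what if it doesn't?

Solution. This is another subtraction with two routes to the same answer. Fork counts reflect formation as well as destruction, and lipidation reflects STING's delivery to post-Golgi vesicles as well as its activity there. Any loss of delivery would be counted in the channel's favour.

Both hypotheses could therefore give little lipidation and intact phosphorylation. When supplied alongside agonist, C53 can arrest STING in pre-Golgi puncta, and these happen to remain able to activate TBK1. The evidence is mixed and covers few cell lines, so test for arrest in macrophages.

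To separate the hypotheses, fix stimulated cells at 0, 30, 60, 90 and 120 minutes and stain STING with Golgin97. Add C53 at maximal overlap, before LC3 puncta develop, keeping simultaneous addition for comparison. Channel dependence predicts that lipidation will still be lost in cells where confocal imaging verifies Golgi entry and exit.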